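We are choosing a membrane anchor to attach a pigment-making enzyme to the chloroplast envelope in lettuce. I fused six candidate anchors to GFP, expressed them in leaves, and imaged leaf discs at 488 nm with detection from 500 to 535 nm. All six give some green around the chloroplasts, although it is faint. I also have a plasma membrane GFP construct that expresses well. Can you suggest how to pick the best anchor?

Most people would raise the gain and rank the anchors by rim brightness. That could select one that never reaches the envelope, because chloroplast autofluorescence can itself form a green rim at these wavelengths. Chlorophyll's mostly red emission does not protect you.

Make GFP identity the requirement for entering the ranking. For each candidate, collect green-channel lifetime images and compare the rim with the chloroplast interior and your plasma membrane construct. Look for the lifetime of your GFP control, normally 2–3 ns, against the usually faster background decay. Without lifetime equipment, separate the signals spectrally using that control and unlabeled chloroplasts.

There is little basis for predicting background brightness in lettuce, so include GFP-free discs with acquisition and display unchanged. Scan for cleaner wavelengths, trying 482 nm excitation and 525–542 nm collection first. Set aside candidates whose rims lack GFP's signature or vanish while the control stays bright, though they might still deliver trace amounts.

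Check the remainder with markers or immunogold to exclude adjacent membranes and cytosol, then rank their verified GFP signal.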